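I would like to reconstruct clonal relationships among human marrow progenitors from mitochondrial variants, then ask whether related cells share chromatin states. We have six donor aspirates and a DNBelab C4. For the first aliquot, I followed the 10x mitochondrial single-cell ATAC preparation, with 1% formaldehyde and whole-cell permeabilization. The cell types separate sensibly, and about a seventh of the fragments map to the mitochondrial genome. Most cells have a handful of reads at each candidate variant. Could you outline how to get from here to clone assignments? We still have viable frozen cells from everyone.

Start by remaking the library with cold methanol fixation. At your coverage, a cell can carry a variant without showing it, so clones will split or disappear. Formaldehyde recovers mitochondrial DNA (mtDNA) poorly on C4, possibly because crosslinks hinder the polymerase inside droplets. Methanol can bring the share to half or more and improve transcription start site enrichment, so switch before buying more reads.

Perform all spins for 5 minutes at 4°C.

1. Suspend washed cells in 1 mL of precooled absolute methanol and leave them on ice for 10 minutes.
2. Pellet at 300 × g, resuspend gently in 1 mL of cold PBS, and pellet again.
3. Permeabilize for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Leave out Tween-20 and digitonin.
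4. Add 1 mL of that buffer made without NP-40 at pH 7.4, spin at 400 × g, and wash twice more.
5. Resuspend in PBS with 1% BSA, count with DAPI, and tagment.

The evidence for this switch is narrow, so compare one aliquot with your existing library first. Include a human–mouse mixture, aiming for under 1% mitochondrial contamination, and a standard nuclei preparation to check peak agreement at similar depth.

Align with nuclear copies of mtDNA masked. Calculate mapped read pairs per cell as target depth × 16,569 / (mtDNA fraction × usable bases per pair × nonduplicate fraction), and make sure several thousand unique nuclear fragments remain per cell.

Then group cells within each donor by well-supported shared variants and compare accessibility between clones. Validate very rare variants with an assay more sensitive than Sanger sequencing before letting them define a clone.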